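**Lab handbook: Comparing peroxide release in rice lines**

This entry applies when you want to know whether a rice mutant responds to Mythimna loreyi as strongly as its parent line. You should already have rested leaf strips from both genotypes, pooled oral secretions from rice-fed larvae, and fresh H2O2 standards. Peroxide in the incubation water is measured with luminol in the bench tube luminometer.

1. **Dialyze cleared, unheated secretions against cold water at a 3.5 kDa cut-off.** Crude material suppresses luminol light even at 1:500, so both genotypes could appear unresponsive. Neither heating nor dilution is a dependable fix.
2. Keep the inside fraction, which retains the large elicitors. Small ones may be lost.
3. Check without tissue that added peroxide reads as it does in water, because leftover inhibitor requires further dialysis.
4. Dose at 1:100. Read beforehand and at one, three and five hours, beside water controls, because the response unfolds over hours.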